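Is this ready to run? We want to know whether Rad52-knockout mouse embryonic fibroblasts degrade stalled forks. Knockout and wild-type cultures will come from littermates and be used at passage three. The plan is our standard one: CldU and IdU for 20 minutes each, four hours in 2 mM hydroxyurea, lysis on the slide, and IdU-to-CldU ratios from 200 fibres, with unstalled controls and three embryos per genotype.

Mismatched background or culture age would be the customary objection, and passage-matched littermates take care of that.

What holds me back is that the thing you're watching has a built-in spare. If either of two components can light up a feature, the feature vanishes only when both are gone, so the assay understates any process that attacks them singly.

At a reversed fork, those components are the paired nascent strands. In human fibroblasts with RAD52 inhibited, MRE11 appears to destroy one while the other keeps the fibre at its original length. I can only suspect the same of a mouse knockout, but if it holds, you'd get normal ratios and report protection in cells that are degrading their forks.

So add an S1 nuclease arm first, to digest any lone strand and let the loss show. Permeabilise attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100. Wash with PBS and then S1 buffer, and incubate with or without 20 U/mL S1 for 30 minutes at 37°C. Wash, scrape, pellet and spread. Do this for both genotypes, with and without 50 µM mirin during the stall to inhibit MRE11. If degradation is being concealed, knockout ratios should fall below wild type after digestion, and mirin should bring them back.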